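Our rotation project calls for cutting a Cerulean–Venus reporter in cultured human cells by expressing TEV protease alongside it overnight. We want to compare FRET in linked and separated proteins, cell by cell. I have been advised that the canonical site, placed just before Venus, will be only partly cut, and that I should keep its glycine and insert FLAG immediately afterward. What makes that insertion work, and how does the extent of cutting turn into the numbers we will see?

The reason FLAG works is unsettled. Its charge may make the site more accessible, or the neighboring residues may alter recognition or linker shape. Its effect on the data is easier to derive.

Each cell contains intact reporters, with FRET efficiency E0, and released donors, with essentially none. If a fraction f of the donors has been released, the measured efficiency is approximately E = (1 − f) × E0. The uncut fraction is therefore about E/E0, where E0 comes from cells without protease.

In HeLa cells, the canonical site is only partly cut overnight, even with abundant protease. Expect E/E0 to exceed one half and to vary widely between cells. Your supposedly separated sample would be a mixture.

Next, each reporter supplies one donor and one acceptor, so their ratio stays at one if both survive equally. With the plain site, acceptor is lost and the ratio rises. Cutting leaves the P1′ residue at the start of the Venus fragment, which makes methionine tempting as a stabilizer. However, methionine there nearly abolishes cleavage in these cells, driving f toward zero.

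Glycine followed by FLAG brings f close to one with much less protease plasmid, and it preserves the acceptor. That gives this procedure.

1. Insert FLAG itself directly after the P1′ glycine. It will remain on Venus.
2. Use human codon-optimized, C-terminally truncated TEV protease carrying S219V, T17S, N68D and I77V.
3. Transfect about 500,000 cells in a 12-well plate with 100 ng of each plasmid. Give control cells only the reporter.
4. Incubate overnight at 37°C in 5% CO2, and replate on collagen-coated glass two hours before imaging.
5. Measure efficiency and donor-to-acceptor ratio per cell by calibrated three-cube imaging.

Expect tightly grouped efficiencies near zero and a ratio near one. Build the glycine–FLAG reporter, and use it with and without protease as your separated and linked samples.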